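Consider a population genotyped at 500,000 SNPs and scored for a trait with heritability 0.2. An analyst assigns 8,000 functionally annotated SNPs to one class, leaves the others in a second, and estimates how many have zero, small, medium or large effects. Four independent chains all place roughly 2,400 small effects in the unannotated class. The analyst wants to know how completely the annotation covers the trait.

These counts arise as the model distributes signal among correlated SNPs, and weak effects are easily assigned to a neighbour of the causal variant.

**Question 1. Do the 2,400 effects show that the annotation is incomplete?**

They do not by themselves. The large class offers many linked substitutes, so signal can leak there even when every causal variant is annotated. Agreement among chains only checks convergence.

**Question 2. Can the analyst subtract a standard allowance?**

No. For a trait with thousands of causal variants, leakage may account for a small minority of fitted effects or most of them. That knowledge comes from idealised simulations, and the variation is not fully understood. These effects could be leaked, real or both.

**Question 3. What should the analyst do?**

Generate phenotypes from the same individuals' genotypes at heritability 0.2, retaining both classes. Confine causal variants to the annotation, then relocate progressively more outside. Refit replicates and report all scenarios matching the observed counts by class and component. If the fully annotated scenario matches, the counts demonstrate neither missing signal nor full coverage.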